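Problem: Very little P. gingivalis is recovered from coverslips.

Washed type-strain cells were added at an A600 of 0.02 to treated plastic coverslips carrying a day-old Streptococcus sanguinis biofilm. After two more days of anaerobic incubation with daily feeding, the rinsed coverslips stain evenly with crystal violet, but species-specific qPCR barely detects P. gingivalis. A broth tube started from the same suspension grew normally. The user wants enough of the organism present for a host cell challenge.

Most people would first add more P. gingivalis, and that is the sensible move here. Raising the inoculum can backfire when this species is grown alone for several days on bare plastic, where limited observations favor an A600 of 0.01. These coverslips, however, already carried a streptococcal biofilm. The incoming cells are joining an attached community, so that concern does not apply.

Grow the streptococcal layer for one day as before. Wash a 48-hour P. gingivalis culture once in PBS, resuspend it in pre-reduced medium and add it at a final A600 of 0.3. The stock volume is 0.3 times the final volume divided by the stock A600. For a 3 mL well and a stock reading 1.5, use 0.6 mL. Continue anaerobically for two days, rinse gently and repeat the qPCR, including a streptococcus-only control.

Expect P. gingivalis to remain a small minority, on the order of a couple of percent. Crystal violet will mostly reflect the streptococci, so judge the change by qPCR, bearing in mind that it also detects dead cells and extracellular DNA.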